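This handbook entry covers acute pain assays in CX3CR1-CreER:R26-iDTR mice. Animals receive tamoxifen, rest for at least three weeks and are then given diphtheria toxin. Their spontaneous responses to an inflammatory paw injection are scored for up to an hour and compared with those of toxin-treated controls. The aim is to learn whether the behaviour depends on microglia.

Run the assay three days after the final toxin dose.

1. Leave days 1 and 2 unbooked. Despite the rest period, the toxin kills dorsal root ganglion macrophages, whose loss may also reduce pain.
2. Both inject the stimulus and score on day 3. Ganglion macrophage counts should then be restored, with spinal microglia still mostly gone.
3. Validate each regimen beforehand, as the timing rests on sparse evidence. Sample roughly six mice each before toxin and on days 2, 3 and 4. Adopt the first day when ganglion and skin densities, divided by control, approach one while the spinal value stays low.
4. Check rotarod performance and uninflamed mechanical and thermal thresholds, because general impairment can alter responses.
5. Stain every tested animal, using Iba1 for dorsal horn and lumbar ganglia and F4/80 for paw skin. A selective drop in formalin phase two cannot establish specificity, since macrophage depletion can mimic it.
6. Qualify the conclusion, because brain microglia are also removed and restored macrophage numbers do not guarantee restored function.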